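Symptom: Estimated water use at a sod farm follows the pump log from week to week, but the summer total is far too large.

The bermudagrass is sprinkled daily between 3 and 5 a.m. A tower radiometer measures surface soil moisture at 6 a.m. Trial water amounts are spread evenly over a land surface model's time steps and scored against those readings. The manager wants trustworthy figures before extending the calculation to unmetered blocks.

The first suspect is the even spreading. Modeled soil can stay systematically drier under a constant trickle than under the same water in bursts, probably because more evaporates. The fit then adds water to close the gap. A gap of just 0.01 cm³/cm³ can be worth 20% or more of the irrigation, and morning sprinkling can come out about half too high. Averaging readings over the day may not help, because the daily mean itself can shift.

To fix it:

1. Run equal totals as constant input and as 3–5 a.m. pulses, and compare mean 6 a.m. moisture. The effect has not appeared consistently across models and sites, so this is your local check.
2. Change the total to find S = Δmoisture/Δirrigation. The expected excess is (pulsed moisture − constant moisture)/S. Use the full model, since a linear reservoir has the same mean under any schedule.
3. Make every candidate deliver its irrigation from 3 to 5 a.m. This is the main repair. Where a block's hours are unknown, repeat with each plausible schedule and report the spread.
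4. Look for model–sensor offsets on comparable unwatered turf. Do not rescale readings to an unirrigated model's climatology, which removes the signal.
5. Draw about 100 amounts per window. A range reaching much further above the likely amount than below it converts noise into overestimation, especially in rainy periods.
6. Begin with 16–24 day windows. Under about 10 days, starting moisture tends to control the fit.
7. Weight candidates by exp(−Σ(observed − simulated)²/(2σ²)), summing over the window, with σ the observation error standard deviation. Normalize, subtract rainfall from the weighted mean water input, and resample states before continuing.
8. Retrieve known synthetic totals under correct and incorrect schedules, and use them to settle the window length.

Judge the repair by seasonal bias against the pump log. Weekly correlation can look excellent either way.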